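Dear colleague,

Whatever disappears when we add a reagent tends to be ascribed to the thing we meant to remove. Catalase is added to honey to find how much of its antibacterial power comes from peroxide. Yet it can also blunt another ingredient, methylglyoxal, whose work is then counted as peroxide's. Any reagent with a second effect invites this error, which brings me to your project.

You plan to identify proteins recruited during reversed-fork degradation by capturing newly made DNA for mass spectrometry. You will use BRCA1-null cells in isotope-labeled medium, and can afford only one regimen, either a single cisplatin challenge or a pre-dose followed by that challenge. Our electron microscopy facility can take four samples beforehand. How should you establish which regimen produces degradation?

You might compare how many reversed forks an inhibitor brings back, but that tally would include any arriving by another path. Mirin, like catalase, has a second effect to consider. Its target, MRE11, both digests reversed arms and acts on the gaps left by repriming, which pre-dosing promotes. Both regimens could appear to cause degradation, and you might spend your budget cataloguing the wrong process.

Mirin makes detectable gaps scarcer and may cause forks to reverse that otherwise wouldn't, so its rescue cannot choose for you. Measure degradation with fibers, giving IdU for 20 minutes and then CldU with cisplatin for 60. Spend your four microscopy samples on the two regimens in deficient and BRCA1-proficient cells, all without mirin. Less reversal and more gaps after pre-dosing in the protected cells would indicate reduced formation. Then choose the regimen with mirin-sensitive IdU shortening, which I expect to be the single challenge.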